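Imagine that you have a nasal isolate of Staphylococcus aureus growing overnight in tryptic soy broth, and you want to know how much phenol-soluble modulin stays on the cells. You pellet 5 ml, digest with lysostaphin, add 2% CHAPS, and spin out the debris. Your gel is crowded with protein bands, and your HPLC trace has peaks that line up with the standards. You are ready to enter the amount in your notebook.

The cells were broken before the detergent went in, and that should stop you. Lysis releases more protein, yet it recovers less of these peptides than a CHAPS wash of intact cells. They are amphipathic, so they may stick to liberated proteins or lipids and leave with the debris. That explanation is untested, and evidence across strains is lacking, so split a pellet to measure your own shortfall.

For the real measurement, take a fresh pellet and skip the enzyme. Vortex it for 10 minutes in 300 µl of 6 M guanidine hydrochloride, though 2% CHAPS also works. Spin at about 20,000g for 5 minutes, and take the supernatant through your HPLC preparation, calibrating against N-formylated standards. If you run the lysate alongside, set the detector range on the wash.

Now load equal cell equivalents on a gel. You want fewer bands in the wash, since that suggests the cells held together. Record your answer as extractable surface peptide, and never write "total" beside the lysate value.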